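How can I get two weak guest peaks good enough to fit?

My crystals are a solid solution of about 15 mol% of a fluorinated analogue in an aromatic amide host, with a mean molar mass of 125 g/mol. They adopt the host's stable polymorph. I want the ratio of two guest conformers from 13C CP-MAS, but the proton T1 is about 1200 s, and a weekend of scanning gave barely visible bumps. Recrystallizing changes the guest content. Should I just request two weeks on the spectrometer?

Best answer: Two weeks would not even triple your signal-to-noise. Shorten T1 instead, by ball-milling with anhydrous copper(II) chloride. Sensitivity at fixed time scales as 1/√T1, so reaching about 1 s would be worth roughly thirtyfold. The copper need not be crystallized in, probably because spin diffusion links the interior protons to it.

Record a powder pattern and keep some material back. Add 1.75 mg of CuCl2 per 100 mg, which is 1.6 mol%, and mill with no solvent for 30 minutes at 30 Hz. Repeat the diffraction. New reflections, a halo or shifted peaks mean you should try a fresh portion more gently.

Next, run saturation recovery with logarithmic delays from 0.01 to 30 s, plus a few much longer ones to reveal poorly doped powder. Acquire with a recycle delay of 1.3 × T1.

These settings rest on little evidence, although having the stable polymorph helps. Check your fitted ratio independently, for example against occupancies from an undoped crystal, because conformer populations could change without altering the powder pattern.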